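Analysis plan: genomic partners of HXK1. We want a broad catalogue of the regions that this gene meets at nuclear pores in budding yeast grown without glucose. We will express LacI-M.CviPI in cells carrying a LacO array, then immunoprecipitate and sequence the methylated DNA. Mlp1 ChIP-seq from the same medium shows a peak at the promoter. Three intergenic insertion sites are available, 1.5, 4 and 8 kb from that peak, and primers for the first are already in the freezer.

Site selection. We will use the 8 kb site, after checking both directions for any closer Mlp1 peak. The 1.5 kb site seems more representative of the gene, but arrays within about 3 kb of a pore anchor detect several-fold to over tenfold fewer distant partners. Tethering probably limits the space they explore.

Measurement. We will insert 256 repeats and induce weakly for about two hours, titrating for the best local methylation relative to an enzyme-only strain. Reads will be counted per nucleosome-depleted region. Contacts require a log2 fold change above 0.7 over that control and an adjusted P below 0.05. Those beyond 30 kb or on other chromosomes count as long-distance.

Interpretation. Every count will be reported with its array-to-anchor distance. Strong local methylation will not be accepted as proof of long-range sensitivity, because it persists beside an anchor.

Uncertainty. An offset of 7–9 kb is a working choice based on few insertion sites. If our catalogue is short, we will test another site in that range before concluding that HXK1 has few partners.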